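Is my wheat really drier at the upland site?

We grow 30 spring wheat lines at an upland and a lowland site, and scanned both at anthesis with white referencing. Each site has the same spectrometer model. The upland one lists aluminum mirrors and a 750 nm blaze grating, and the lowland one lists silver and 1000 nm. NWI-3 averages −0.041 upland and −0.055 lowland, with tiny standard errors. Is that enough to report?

**Best answer:** Your mirrors and grating change with site. That can offset NWI-3 despite white referencing, and tiny standard errors won't show it. No established correction value exists, so find your own.

Aim both spectrometers at the same wheat simultaneously, across wet and dry plots, with matched viewing geometry, panel and smoothing. Add the mean lowland-unit-minus-upland-unit difference to your upland data, switching to Deming regression if differences trend with the index. Validate on unused plots. Call the upland drier only if the remaining gap exceeds calibration and sampling uncertainty together.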